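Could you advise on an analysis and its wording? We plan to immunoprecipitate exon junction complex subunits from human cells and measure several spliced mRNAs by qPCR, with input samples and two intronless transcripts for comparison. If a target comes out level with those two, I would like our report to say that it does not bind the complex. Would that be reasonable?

That would go too far. Human intronless RNAs overall crosslink to eIF4A3 and Casc3 above controls, so matching them can hide weak binding. You could safely write "recovered no better than the intronless references." Calling your particular references bound would also overreach, as the evidence is mixed between labs.

Include a matched irrelevant-antibody precipitation, and divide specific by control percent input for every RNA. Keep references whose ratios are near one. If they are enriched, try each target's own control value as background first, and report both recoveries.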